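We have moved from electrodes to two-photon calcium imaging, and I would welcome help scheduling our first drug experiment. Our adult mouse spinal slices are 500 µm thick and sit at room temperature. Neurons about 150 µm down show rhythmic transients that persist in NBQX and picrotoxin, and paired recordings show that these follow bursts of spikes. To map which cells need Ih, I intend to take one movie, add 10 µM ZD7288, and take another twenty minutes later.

Move the second movie to minutes 85–90 of exposure. Imaging changes nothing about the drug's passage into the slice, and Ih in such tissue can take 70–90 minutes to disappear almost entirely. An early map could mostly show where the drug had arrived.

1. If you can, patch a few cells at the imaging depth, with the same temperature and flow. Ninety minutes is only a provisional estimate from sparse data.
2. Deliver 1.5-second voltage steps from −60 to −130 mV throughout wash-in. Subtract instantaneous from steady-state current, and time your movie for when 1 − I(t)/I(baseline) settles close to 1.
3. In imaging experiments, give synaptic blockers for thirty minutes and film the last five. Add ZD7288 for ninety minutes, or your calibrated time, and again film the last five.
4. Mark cells whose event rate drops by at least 80%.
5. Repeat with vehicle and identical illumination, since bleaching, drift and rundown can mimic silencing.

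Treat the marked cells as probably Ih-dependent, because lengthy ZD7288 treatment is not perfectly selective.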